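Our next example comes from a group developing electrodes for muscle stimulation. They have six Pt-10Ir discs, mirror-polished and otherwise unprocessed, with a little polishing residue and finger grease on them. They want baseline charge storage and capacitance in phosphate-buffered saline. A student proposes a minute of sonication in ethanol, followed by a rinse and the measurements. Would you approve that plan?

Ask yourselves what could break. When this alloy is laser-textured near 10 J/cm², a minute of sonication can tear 5–10 µm pieces from its pillars and quietly reduce performance, which makes CO₂ snow preferable there. But these discs are polished, so they have no such fragile structures.

The student should go ahead. Sonicate in ethanol, rinse with deionized water, and record voltammograms and impedance spectra. Integrate the absolute current over the time of one cycle, obtain capacitance from a Randles fit, and divide each by geometric area. Those values are your baseline.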